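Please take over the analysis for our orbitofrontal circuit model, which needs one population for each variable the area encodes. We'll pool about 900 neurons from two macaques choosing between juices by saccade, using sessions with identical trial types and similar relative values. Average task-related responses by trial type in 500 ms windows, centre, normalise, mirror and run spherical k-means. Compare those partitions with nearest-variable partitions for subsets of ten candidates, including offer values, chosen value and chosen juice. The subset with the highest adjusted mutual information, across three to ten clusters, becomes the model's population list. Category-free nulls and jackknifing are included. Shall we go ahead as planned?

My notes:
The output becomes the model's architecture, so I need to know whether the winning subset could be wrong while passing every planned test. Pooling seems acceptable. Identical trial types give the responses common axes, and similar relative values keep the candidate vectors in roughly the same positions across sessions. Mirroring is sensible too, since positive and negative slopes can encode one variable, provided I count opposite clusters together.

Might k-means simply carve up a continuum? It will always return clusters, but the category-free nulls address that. The harder question is whether the best-scoring subset has to contain every encoded variable. Offer values, chosen value and chosen juice are correlated, so their populations sit close together on the sphere, and even modest shifts in preference between sessions will blur them. K-means may join such neighbours or divide them unreliably. A short list could then match a coarse clustering very well, while the true list loses agreement along each noisy boundary. Adjusted mutual information does not penalise a distinction that both partitions leave out.

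The planned controls would not reveal this. Merged clusters can still beat category-free nulls, and the jackknife can return the same short list every time. The maximum therefore risks undercounting, leaving the circuit without populations it needs, although I can't tell from the design how many would be lost.

I'll use the clustering to see which variables fit best at each subset size, and decide the size separately by regression, keeping variables that explain an appreciable further share of responses. Before freezing the list, I'll also pass simulated populations with known variables and our own correlations, noise and session variability through the pipeline, to see how many its maximum recovers.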